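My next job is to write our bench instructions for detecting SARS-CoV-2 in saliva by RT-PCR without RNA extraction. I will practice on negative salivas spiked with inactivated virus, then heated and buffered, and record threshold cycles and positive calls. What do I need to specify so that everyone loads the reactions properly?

These spiked samples amplify later, and sometimes not at all, when their sediment is stirred up just before pipetting. My habit of giving everything a final vortex would therefore cost me positives.

Not every lab gets the same result, so I'll split several spiked salivas and compare mixed with settled portions, replicated on one plate. I also need to warn users that settling recovers only some misses, so negatives can't rule out infection. My instructions will say to mix in the buffer, wait at least five minutes, and take only supernatant.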